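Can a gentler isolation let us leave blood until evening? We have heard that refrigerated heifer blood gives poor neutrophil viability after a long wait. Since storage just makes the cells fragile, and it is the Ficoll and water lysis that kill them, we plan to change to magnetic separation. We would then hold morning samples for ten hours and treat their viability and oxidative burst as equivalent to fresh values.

Fragility is only one possible explanation. The cells probably begin apoptosis while the blood waits, which gentler separation would not undo. With Ficoll and water lysis, viability falls from about 90% at three hours to about 80% at six, and magnetic separation needs its own check.

Using the new method, compare paired tubes from a few heifers immediately and after ten hours, measuring burst and annexin V/propidium iodide staining. Unless they agree, keep blood at 4°C, balance delays across treatments and isolate within three hours of the first bleed, since a short wait helps under either explanation.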